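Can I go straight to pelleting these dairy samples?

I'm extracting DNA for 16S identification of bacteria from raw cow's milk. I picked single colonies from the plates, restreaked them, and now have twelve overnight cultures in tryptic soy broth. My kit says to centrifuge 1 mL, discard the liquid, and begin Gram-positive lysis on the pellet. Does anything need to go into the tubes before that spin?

Best answer: No, spin them as they are. Pretreatment matters when you centrifuge raw milk itself, because casein clots around the cells. In that case, with proteinase K/DNase host depletion to follow, adding EDTA before spinning can give three to four times the 16S signal of treating the pellet afterward. Your bacteria were restreaked and grown in broth, so there are no casein micelles to sediment. The casein digest in tryptic soy broth is already soluble peptides. Pellet 1 mL and follow the kit's Gram-positive instructions.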